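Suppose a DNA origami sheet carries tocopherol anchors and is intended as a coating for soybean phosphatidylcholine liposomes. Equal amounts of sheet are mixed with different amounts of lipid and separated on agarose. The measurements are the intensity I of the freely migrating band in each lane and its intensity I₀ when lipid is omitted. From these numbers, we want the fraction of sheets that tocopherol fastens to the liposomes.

Intensity is proportional to free sheets, so 1 − I/I₀ counts all bound sheets. Write this as A + B, where A is the anchored fraction and B is the fraction held only by other attractions. One measurement cannot separate them, so B must approach zero.

Magnesium in ordinary origami buffers raises B by bridging DNA to headgroups. Added sodium may reduce B in the tube, but separation begins in the well, where sodium disperses and running-buffer magnesium could raise it again. Hence the sample, liposomes, gel and running buffer must all lack magnesium.

The packed helices still need their charges screened. Therefore, filter-exchange the sheets into 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare liposomes likewise. Cast and run the gel in magnesium-free 0.5× TAE, cooled in ice water. Then A ≈ 1 − I/I₀.

This assumes intact sheets and negligible B. Because laboratories' findings disagree, test both assumptions with your materials. Inspect the sheets by microscopy, and require tocopherol-free sheets to remain unshifted at maximum lipid while anchored sheets give a defined band that shifts progressively.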